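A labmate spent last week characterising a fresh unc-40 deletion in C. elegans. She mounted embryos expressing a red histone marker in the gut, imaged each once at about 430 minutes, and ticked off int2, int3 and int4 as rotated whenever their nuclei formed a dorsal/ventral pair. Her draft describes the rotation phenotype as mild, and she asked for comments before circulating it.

Images like these arise from two movements: cells travel around the gut, and nuclei shift inside cells. A histone marker shows only the combined outcome, so a stationary ring can earn a tick. I told her that "mild" is how even an almost fully penetrant defect can look by this measure.

I suggested repeating the experiment with gut membranes in one colour and all membranes in another. In cross-sections at 395–440 minutes, she should find the ventral neurons and the hypodermis between the dorsal muscle quadrants, then locate both contacts between each ring's cells. Contacts still near those midline landmarks mean no rotation. Both must advance the same way, leaving one cell on top and one underneath. An int2 with extra cells belongs in a separate category.

If the deletion behaves like other unc-40 mutants, int3 and int4 will almost always fail, while most wild-type embryos turn all three rings. Expect int2 to turn about a third of the time, mostly backwards. Detecting that requires following left and right cells from before rotation, roughly every eight minutes.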